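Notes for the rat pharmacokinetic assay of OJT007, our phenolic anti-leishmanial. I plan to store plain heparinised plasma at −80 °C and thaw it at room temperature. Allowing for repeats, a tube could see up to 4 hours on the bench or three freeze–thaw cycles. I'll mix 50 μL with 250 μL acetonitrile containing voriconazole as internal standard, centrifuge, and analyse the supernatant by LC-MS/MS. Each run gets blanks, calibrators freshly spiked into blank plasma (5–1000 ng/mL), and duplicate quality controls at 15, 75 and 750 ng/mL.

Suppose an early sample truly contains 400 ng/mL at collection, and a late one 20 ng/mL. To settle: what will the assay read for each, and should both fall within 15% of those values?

Both concentrations lie within the calibration range, and plasma calibrators should compensate for the sixfold dilution, extraction recovery and most ion suppression. Voriconazole may not track differences in suppression between rats perfectly, but that is unlikely to produce a consistent 15% error.

The larger concern is that samples and calibrators have different histories. A phenolic compound can oxidise in plasma exposed to air, and heparin provides neither antioxidant protection nor the metal chelation of EDTA. Storage at −80 °C largely arrests the reaction, but freezing concentrates solutes, and thawed plasma loses carbon dioxide and becomes more alkaline, favouring the more readily oxidised phenolate. Fresh calibrators escape this exposure, and an internal standard added at extraction cannot correct earlier loss. Freshly prepared controls would pass regardless.

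The loss need not be fast to matter. A 15% fall in four hours requires only about 4% per hour, or a half-life of 17 hours. As a rough illustration, an eight-hour half-life would give readings of 280 and 14 ng/mL. Phenols vary widely in stability, so the actual rate needs measuring, but this handling leaves little margin.

Promptly processed samples should read near 400 and 20 ng/mL. For tubes given the full bench time or repeated thaws, the working expectation should be low readings by a similar fraction, and they cannot be relied on to stay above the limits of 340 and 17 ng/mL. The plasma should receive an antioxidant such as ascorbic acid on separation, be frozen in single-use aliquots and be thawed on ice, with calibrators treated alike. Low and high controls, with and without antioxidant, taken through four hours on the bench and three freeze–thaw cycles against a fresh curve, will establish the size of any loss and whether the protection works.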